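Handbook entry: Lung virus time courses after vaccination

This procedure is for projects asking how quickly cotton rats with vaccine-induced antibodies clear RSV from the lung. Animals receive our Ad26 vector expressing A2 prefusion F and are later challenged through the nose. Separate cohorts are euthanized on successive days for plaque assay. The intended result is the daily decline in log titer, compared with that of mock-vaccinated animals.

1. Challenge with RSV B Wash 18537, because a decline can only be measured where there is virus. A2 leaves almost no seropositive animals culture-positive on day 5. A tenfold larger inoculum does not rescue this and tends to worsen background alveolitis.
2. Prepare the animals with one intramuscular injection of 2×10⁵ particles. The strain change needs this borderline dose: breakthrough falls at 6×10⁵ and becomes rare at 10⁶.
3. Test sera at week 7, then inoculate with 10⁵ pfu. Analyze seronegative animals separately so they cannot masquerade as slow clearers with antibodies.
4. Anchor sampling on day 5, when about half of those vaccinated should have both antibodies and culturable virus. Yields on other days are uncertain, so try them in a small cohort first.
5. Retain plaque-negative lungs as censored values when fitting the decline, since dropping them flattens the slope.
6. Do not substitute NS1 RT-qPCR, because RNA does not demonstrate infectious virus.

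For six informative lungs on day 5, book about twelve vaccinated animals for that day.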